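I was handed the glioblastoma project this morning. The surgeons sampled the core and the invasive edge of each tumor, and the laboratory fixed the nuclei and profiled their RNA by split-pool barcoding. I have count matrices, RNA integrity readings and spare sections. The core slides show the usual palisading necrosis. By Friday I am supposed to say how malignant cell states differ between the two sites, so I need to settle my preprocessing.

Tissue dying within a patient can yield mitochondria-rich nuclear profiles, whichever way they are barcoded. My habitual 5% cutoff could therefore strip out the very core cells I need. I will allow up to about 50% mitochondrial UMIs, cluster, and check the high group for lineage and copy-number changes. Good RNA and cleaved caspase-3 in the spare sections would support keeping it, while low complexity without lineage would mean dropping it. That ceiling is only a precedent, so I will compare core and edge with and without those nuclei.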